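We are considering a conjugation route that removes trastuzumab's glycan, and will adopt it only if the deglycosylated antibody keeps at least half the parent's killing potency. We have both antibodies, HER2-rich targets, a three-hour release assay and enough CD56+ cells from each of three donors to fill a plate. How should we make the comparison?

Donor variation is the usual worry, but you have enough cells to compare both antibodies within each donor. More interesting is that a disabling change can leave activity that a sensitive system magnifies. A supposedly light-insensitive AsLOV2 protein, for instance, still switches under prolonged illumination.

Similarly, deglycosylated trastuzumab can look inert with NK92 cells yet reach about 40% of parental lysis with primary cells at 1 µg/ml. That misleads anyone using it as zero. Your decision, however, turns on a twofold potency loss, and the expected 200-fold loss fails that test just as total inactivity would.

Run an ordinary paired titration, tenfold from 0.0001 to 1,000 ng/ml, with the usual antibody-free wells. Compare the concentrations giving equal lysis and apply your cutoff. You need no additional controls to explain the remaining killing.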